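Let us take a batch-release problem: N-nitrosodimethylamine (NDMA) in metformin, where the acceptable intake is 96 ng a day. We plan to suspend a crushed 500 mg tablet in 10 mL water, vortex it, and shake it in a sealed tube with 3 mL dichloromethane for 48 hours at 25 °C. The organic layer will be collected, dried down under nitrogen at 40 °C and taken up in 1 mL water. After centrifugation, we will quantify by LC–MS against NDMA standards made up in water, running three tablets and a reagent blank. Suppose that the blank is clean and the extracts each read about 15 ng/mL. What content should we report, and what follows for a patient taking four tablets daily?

The arithmetic gives me 15 ng per tablet, or 0.03 ppm, and 60 ng a day. That is below 96 ng, but only if the extract reflects what the tablet contained.

I first wonder about losses. NDMA is very water-soluble, so one extraction with 3 mL dichloromethane against 10 mL water might collect roughly half. It is also volatile despite boiling near 150 °C, and blowing to dryness at 40 °C could remove much of the rest. Standards made in water correct for neither step. Overall recovery need only fall below about 63% for 60 ng to conceal a failure, and I think recovery that low is likely.

But I also have to ask whether we are making NDMA. Metformin carries residual dimethylamine, and excipients commonly carry trace nitrite. Dichloromethane promotes nitrosation between these precursors, and we are giving them 48 hours together. Making 15 ng takes only about 9 ng of nitrite, whereas 50 mg of excipient at roughly 1 ppm would supply 50 ng. Formation in the tube could thus account for much or all of the signal. The clean blank cannot exclude this because it lacks the tablet's precursors, and all three tablets would share the artefact.

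I would therefore report no content from this run and draw no conclusion about the patient's intake. The errors oppose each other, and either could be large, so 60 ng is neither an upper nor a lower bound. I would repeat with a brief methanol or water extraction, no dichloromethane and no dry-down, adding NDMA-d6 at the start and checking spike recovery. Because the labelled standard corrects for loss but not formation, I would also compare extraction times, with and without a nitrite scavenger. The batch meets the limit for four tablets daily only if that validated result is at most 24 ng per tablet, or 0.048 ppm.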